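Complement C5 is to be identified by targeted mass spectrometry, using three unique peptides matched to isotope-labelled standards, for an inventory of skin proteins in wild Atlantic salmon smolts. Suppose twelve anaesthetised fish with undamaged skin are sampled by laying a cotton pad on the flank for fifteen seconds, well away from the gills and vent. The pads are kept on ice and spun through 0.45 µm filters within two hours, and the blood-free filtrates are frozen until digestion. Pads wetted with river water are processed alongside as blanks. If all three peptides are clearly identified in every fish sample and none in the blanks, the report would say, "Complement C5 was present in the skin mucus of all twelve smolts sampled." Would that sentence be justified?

Let's see whether anything could put C5 in those tubes without its having been in the mucus. Blood is the obvious source, since plasma is rich in complement, but the skin is undamaged, the filtrates are blood-free, and the pad stays away from the gills and vent.

What about the pad itself? It could lift a few surface cells, and a filter wouldn't remove anything they had already released. That would bother me for a cytoplasmic protein. But C5 is secreted, and resting a pad on intact skin for fifteen seconds draws up surface fluid without scraping into the vascular tissue beneath. Cotton is also cellulose, which can activate complement, so some C5 might be cleaved on the pad. Still, cleavage needs C5 to be there already, and it doesn't create new peptide sequences. It would complicate a claim about intact or activated C5, and the sentence makes neither.

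The cotton and filter could also bind protein, and proteases could work slowly during two hours on ice. All of those reduce the signal, so they could explain a miss, but we're supposing a clear detection in every fish.

Then there's the anaesthetic. It can irritate skin and, along with handling, change mucus secretion, so the concentration might differ from that in an undisturbed smolt. But freshly secreted mucus is still mucus. Could a shared bath pass C5 between fish? Anything shed would be diluted into litres of water, and only a thin film would come back out on the next animal, so that's a poor explanation for twelve clear positives.

The labelled standards are worth a thought, because they can contain a little unlabelled peptide, which would look just like the real thing. But blanks taken through the same processing would show that too, and they're negative. They also speak against C5 from the river water, pads or reagents. As for mistaken identity, three unique peptides, each matched to its standard, leave very little room for a relative such as C3.

The sentence claims only presence in these twelve fish, without saying where the protein was made or whether it works. With those results it would be justified, and I'd report it as written.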